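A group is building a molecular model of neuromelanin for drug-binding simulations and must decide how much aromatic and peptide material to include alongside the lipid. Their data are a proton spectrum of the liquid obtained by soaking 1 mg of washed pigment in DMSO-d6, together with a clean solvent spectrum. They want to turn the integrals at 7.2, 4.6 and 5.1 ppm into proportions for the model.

Start from what feeds each integral. In extract n, the area is I(n) = P(n) + L(n) + B, representing dissolved pigment, loose compounds from the pellet, and solvent background. A blank removes only B. Since about 5% dissolves, P represents roughly 50 µg, and mere micrograms of L distort the proportions.

Fresh solvent depletes L, while the remaining solid keeps supplying P. Therefore, extract the same pellet three or four times in total, each time stirring very slowly for 48 hours in 0.7 mL of DMSO-d6 without sonication. Centrifuge and record each supernatant identically, using WATERGATE and about 8,000 scans at 400 MHz. The 7.2 and 4.6 ppm peaks wash out, identifying them as L. Dolichol at 5.1 ppm persists.

A second test follows because the diffusion coefficient varies inversely with radius. Record water-suppressed DOSY and suspect anything moving faster than the 5.1 ppm signal.

Model only signals that pass both tests. Even these mainly describe soluble lipids. The proton-poor melanic part is effectively invisible, so its proportion must come from another technique.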